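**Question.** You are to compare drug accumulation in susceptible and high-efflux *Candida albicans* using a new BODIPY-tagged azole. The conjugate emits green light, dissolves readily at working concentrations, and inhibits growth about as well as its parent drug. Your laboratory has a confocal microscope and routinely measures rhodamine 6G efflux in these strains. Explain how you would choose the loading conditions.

**Model answer.** A bulky tag might abolish drug activity, but the growth inhibition shows that this one has not. The larger issue is that an unfamiliar, biologically active probe is entering an assay built around another compound. Its accumulation may require a different cell state, and its activity may alter that state during loading.

Coumarin-tagged azoles show both problems. They fail to label in the PBS used for rhodamine, with or without glucose, probably because they need growing cells. Prolonged exposure can also raise their uptake, probably by permeabilising membranes. If the BODIPY conjugate behaves similarly, buffer would make susceptible cells appear resistant, while a late reading would overstate their normal accumulation. With a different fluorophore, these remain suspicions.

Loading conditions must therefore be established for the azole itself. I would test both strains in PBS, PBS with 2% glucose, and YPAD, starting at 1 µM for two hours. The YPAD cultures would be diluted 1:50 and grown for two hours at 30 °C beforehand. I would adopt the medium that labels only the susceptible strain, use the lowest clearly visible dose, and run a time course, ideally beside a less potent enantiomer, comparing strains before the enantiomers' curves part.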